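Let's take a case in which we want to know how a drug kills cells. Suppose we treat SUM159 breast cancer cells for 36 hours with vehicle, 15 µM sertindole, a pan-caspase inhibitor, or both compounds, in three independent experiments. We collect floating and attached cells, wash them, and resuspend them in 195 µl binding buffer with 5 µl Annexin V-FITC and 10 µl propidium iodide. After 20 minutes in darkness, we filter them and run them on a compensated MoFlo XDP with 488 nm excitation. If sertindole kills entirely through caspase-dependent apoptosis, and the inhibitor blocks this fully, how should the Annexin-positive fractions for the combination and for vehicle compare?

I start by asking what the combination tube contains that the vehicle tube lacks, apart from any dying cells. One thing is retained sertindole, a lipophilic base that can accumulate in cells and survive washing. It is fluorescent, and any signal from it would neither cancel against vehicle nor be removed by ordinary FITC and propidium iodide compensation. To matter, though, it would have to absorb at 488 nm and emit enough to push live cells across the Annexin gate. Its chromophore is a small aryl-substituted indole that absorbs in the ultraviolet, so this laser should barely excite it, even at high intracellular concentrations. Drug-induced lysosomal swelling might raise autofluorescence slightly, but Annexin-positive cells are typically tens of times brighter than negative ones. An unstained, treated sample would confirm this, and I expect little shift.

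The other difference is the inhibitor, which also suppresses spontaneous apoptosis. That background would not cancel exactly, but in a healthy culture it is only a few percent. Caspase inhibition can sometimes divert cells into another form of death, but the premise of entirely caspase-dependent killing, fully blocked, excludes that here. Floating cells are collected and handling is shared, so I see no important selective loss either.

I therefore expect the Annexin-positive fraction for the combination to be about the same as for vehicle, perhaps slightly lower and closest to the inhibitor alone, while sertindole alone is clearly higher. A substantial, reproducible excess in the combination would point to incomplete inhibition or caspase-independent death.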